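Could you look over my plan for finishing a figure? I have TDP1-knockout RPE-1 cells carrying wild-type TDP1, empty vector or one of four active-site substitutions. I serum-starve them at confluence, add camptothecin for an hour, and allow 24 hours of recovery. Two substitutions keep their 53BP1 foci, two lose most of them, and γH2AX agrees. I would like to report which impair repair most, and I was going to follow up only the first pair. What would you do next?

Follow up all six lines with neutral comets, and watch the pair you meant to drop most closely. A variant can lose both markers while carrying more breaks than one that stays brightly stained. Because 53BP1 and γH2AX share a signaling pathway, their agreement cannot exclude this. The evidence for such reversals is narrow, so test your own panel.

1. Pilot 25 µM camptothecin for one hour, adjusting until tails are obvious but unsaturated.
2. Collect untreated, washout and 24-hour serum-free samples with vehicle controls. Stain sister wells for foci.
3. Embed, lyse and run at 0.5 V/cm for one hour in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Tally apoptotic-looking comets apart.
4. Subtract vehicle from treated mean tail moment in each of three or more independent experiments. Order the lines by the 24-hour excess, allowing ties, and also give it as a fraction of the washout excess.
5. Where staining and tails conflict, count fragments after premature chromosome condensation.

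Until then, label your existing figure "foci clearance."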